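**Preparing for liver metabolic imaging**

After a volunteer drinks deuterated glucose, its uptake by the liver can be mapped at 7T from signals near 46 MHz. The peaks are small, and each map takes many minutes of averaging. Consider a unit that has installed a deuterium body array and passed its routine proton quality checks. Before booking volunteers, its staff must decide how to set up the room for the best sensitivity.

Isolate the magnet room lighting at its circuit breaker, which may be in the technical room, unless the ordinary switch proves equally quiet. Facilities staff should first approve this and confirm that safety systems remain available. Dark lamps can have energised drivers, whose interference escapes a simple on/off comparison because it is present in both states. Instead, repeatedly measure phantom noise in each state and divide its standard deviation by the breaker-off value. A ratio R demands R² times the averaging. The practice derives from a single installation, so each site must measure its own benefit.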